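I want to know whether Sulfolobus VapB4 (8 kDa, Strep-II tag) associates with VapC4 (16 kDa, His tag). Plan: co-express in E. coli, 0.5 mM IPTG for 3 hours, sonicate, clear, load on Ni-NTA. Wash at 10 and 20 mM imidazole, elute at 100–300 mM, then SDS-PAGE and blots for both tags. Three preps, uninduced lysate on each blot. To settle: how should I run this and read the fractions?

Run the co-purification as planned, with a VapB4-only culture processed alongside. Score association if VapB4 disappears from the washes and then reappears with the VapC4 elution peak in all three preps, while little or none elutes without VapC4.

Keep samples of whole lysate, pellet, cleared lysate, flow-through, each wash and each elution. Work cold at about pH 8 with 150–300 mM NaCl, and wash with roughly 10–20 column volumes in total. Load matched proportions on a Tris-Tricine gel and transfer briefly to 0.2 µm PVDF so that the 8 kDa protein is retained. Probe separate blots for the two tags.

Only VapC4 carries a nickel-binding tag, so it should carry any bound VapB4 into the 100–300 mM fractions. Could VapB4 stick to the resin by itself? The Strep-II tag has just one histidine, and the 20 mM wash removes most weak binders, so substantial independent retention is unlikely. The VapB4-only column confirms this, provided its soluble input is comparable. Uninduced lysate serves to identify background bands, although leaky expression may give faint signals at the expected sizes.

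Bands near 8 and 16 kDa that peak together, each carrying the correct tag, are the expected result for a cognate VapBC pair. VapB4 in the flow-through does not contradict this, since it may be made in excess. If both proteins are soluble but only VapC4 elutes, there is no association stable enough to survive these washes. If either is missing from the cleared lysate, or VapC4 fails to bind, the run is uninformative and expression or capture needs fixing.

Report reproducible co-elution as evidence that VapB4 and VapC4 associate when co-expressed in E. coli. The two blots use different detection reagents, so their intensities should not be converted into a subunit ratio.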